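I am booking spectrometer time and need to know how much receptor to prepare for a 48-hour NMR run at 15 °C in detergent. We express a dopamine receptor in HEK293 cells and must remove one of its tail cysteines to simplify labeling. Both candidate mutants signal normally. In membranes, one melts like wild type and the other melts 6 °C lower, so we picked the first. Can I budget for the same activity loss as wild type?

Melting temperatures measured in membranes describe a receptor supported by a bilayer, and their order can reverse in detergent. Your favorite could lack a palmitate that matters only after purification, while the other mutant could purify almost as stable as wild type. The wrong choice could cost most of your active sample, so settle the construct before budgeting.

1. Purify wild type and both mutants at small scale into the NMR detergent, with identical ligand and cholesteryl hemisuccinate concentrations. About 20 ng supplies one G protein activation reaction.

2. Heat them near 40–42 °C, adjusting until wild type decays measurably. Move timed aliquots onto ice and calculate A(t)/A(0), the background-subtracted activity divided by its starting value. A ramp of 1 °C per minute gives a second comparison. Choose from these results even if they contradict the membranes.

3. Map palmitate in all three proteins by tandem mass spectrometry, since neither position nor melting temperature reveals the site. Skip reduction and alkylation, because reductants can cleave the thioester. Digest with trypsin, chymotrypsin or both, and search for 238.23 Da added to cysteine. Acylation is fragile and often partial, so a missing signal is inconclusive.

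4. Keep the acylated cysteine and replace the other. If the purified comparison proves impossible, trust a mapped site over the membrane ranking.

5. Preserve N-terminal glycosylation. Measure its contribution by comparing PNGase F-treated and mock-treated samples of wild type and the acylation mutant.

6. Hold the chosen protein in NMR buffer for 48 hours at 15 °C and measure the fraction of activity remaining. Divide the active amount you need at the end by that fraction to get your starting amount.

The evidence for reversal comes from one receptor in one detergent system, so your first choice may survive. The small purifications will tell you before you book.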